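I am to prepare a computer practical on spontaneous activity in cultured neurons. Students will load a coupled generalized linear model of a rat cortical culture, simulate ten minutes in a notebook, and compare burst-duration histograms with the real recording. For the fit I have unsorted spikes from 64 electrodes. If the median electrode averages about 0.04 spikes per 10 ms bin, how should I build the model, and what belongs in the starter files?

The line I must supply myself is the one that draws the counts. Students will naturally reach for Poisson, and this model needs negative-binomial counts in both my fit and their notebooks.

I'll preset the shape r to 0.2, which suits this firing level, and fit with adaptation and a saturating nonlinearity. Then I'll let it run on its own spikes, since good next-bin predictions don't show that it can burst.

The handout should explain that variance at mean λ is λ + λ²/r. Poisson lacks the second term, which matters mainly during bursts and helps knock the network out of them. A student who substitutes Poisson will see bursts that start readily and take longer to stop. I can't simplify things by refitting under Poisson either, as the class would then have hardly any bursts to plot.

I'll tell them to expect a somewhat lower mean duration than the culture's, even with correct code. The starter folder will hold the parameters, r and the sampling function together.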